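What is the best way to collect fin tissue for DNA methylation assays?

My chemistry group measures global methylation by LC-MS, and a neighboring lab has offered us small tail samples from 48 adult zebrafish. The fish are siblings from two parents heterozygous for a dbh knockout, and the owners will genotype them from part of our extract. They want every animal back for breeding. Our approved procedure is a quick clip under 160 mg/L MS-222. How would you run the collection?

Use 80 mg/L MS-222 (tricaine) for all 48 fish, starting with the first, and clear the change with your veterinarian beforehand. Adults with two null copies of dbh frequently die after 160 mg/L, whereas they survive half that. They grow up looking normal, so you will not know which they are. Trying your normal bath on a few is a poor test, since three in four are not homozygous.

1. Calculate the stock volume as target concentration × bath volume ÷ stock concentration. For 400 ml from a 4,000 mg/L stock, combine 8 ml with 392 ml of system water, and make sure the bath is buffered.
2. Immerse a single fish. Take your sample as soon as it cannot stay upright and no longer reacts to a gentle tail pinch, while its gill movements remain regular.
3. Let the animals show you how long this takes, as it may be longer than you are used to. Leave the concentration alone, because nothing between the two doses is known to be safe. If one keeps reacting, return it unsampled and agree on another approach with the veterinarian.
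4. Put each sampled fish immediately into its own labeled tank of fresh system water. Flush water over the gills if breathing weakens.
5. Stay until it swims properly, and inspect it again later in the day and the following morning.
6. Log recovery times and save tissue from any fish that dies, then match both to the genotypes. Expect N/4 homozygotes with a standard deviation of √(3N/16), here 12 ± 3. Losses clustered in that group implicate the procedure.

That last check matters because the lower dose comes from one laboratory's day-to-day experience, and the mechanism is unknown. It does not cover longer surgery or other anesthetics.

When you return the fish, mention that homozygotes sometimes die during or just after mating, so heterozygotes are the safer choice for keeping the stock going.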